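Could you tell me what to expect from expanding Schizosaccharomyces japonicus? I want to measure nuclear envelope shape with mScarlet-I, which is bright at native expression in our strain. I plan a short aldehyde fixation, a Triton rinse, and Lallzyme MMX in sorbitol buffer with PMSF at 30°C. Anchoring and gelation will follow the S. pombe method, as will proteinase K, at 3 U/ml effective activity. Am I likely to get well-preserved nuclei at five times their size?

People often worry that an overproduced envelope marker will deform nuclei, but yours is at its native level.

My hesitation is that you switch off a side reaction upstream of a step with nothing in reserve. Where the two attack the same material, the side reaction may have been doing some of the necessary work all along, and the later step can't make up the shortfall.

Lallzyme has some protease in it, and in S. pombe this probably helps break up the fixed cell contents. Add PMSF there, with your dose of proteinase K, and cells distort, stay small or reach only about half the intended size. That rests on limited evidence, and for japonicus it is a suspicion. Still, I'd anticipate undersized, irregular nuclei, whose dents you might take for biology.

Start with uninhibited Lallzyme, at 100 mg/ml for two hours, confirming that amount for your lot. To guard the tag, skip the Triton rinse, since in pombe detergent both dims the signal and makes it vulnerable during wall digestion. Then put 0.05% fresh glutathione in the gelation mix to catch radicals. On the first run, give a spare aliquot PMSF and compare cell widths and nuclear diameters, which should settle whether your species behaves alike. If even the uninhibited cells fall short despite losing their walls, raise proteinase K just until they expand evenly.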